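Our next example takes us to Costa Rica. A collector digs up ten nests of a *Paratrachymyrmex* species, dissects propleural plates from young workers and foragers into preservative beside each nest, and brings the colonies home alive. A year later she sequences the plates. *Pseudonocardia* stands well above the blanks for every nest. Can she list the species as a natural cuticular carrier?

Think about when such a record would mislead us. Ants living in a laboratory can pick up bacteria they lack in the wild, and grinding a whole ant can pass off gut bacteria as cuticular ones. Now, when did she take her samples? She cut those plates out beside the nest. The guts were left out, and nothing the surviving colonies picked up that year could reach the tubes. So yes, she reads the result at face value and scores cuticular *Pseudonocardia* as present in that population.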